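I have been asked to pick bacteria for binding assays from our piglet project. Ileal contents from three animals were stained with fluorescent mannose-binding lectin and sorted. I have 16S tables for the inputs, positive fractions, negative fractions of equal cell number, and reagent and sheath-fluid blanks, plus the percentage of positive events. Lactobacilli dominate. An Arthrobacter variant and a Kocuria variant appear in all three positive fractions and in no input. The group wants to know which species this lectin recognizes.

These tables come from sequencing a limited sample of each tube, so a rare organism can read as zero until the sorter concentrates it. An intact cell picked up from dust or skin can also be collected because it binds. Deleting my two odd variants would tidy the scores, but could discard exactly what the group wants. I need two lists.

First, I will score taxa detected in every input and above 0.1% in at least two. For each piglet, binding probability is f × p / u, where f is the proportion of positive events, p is relative abundance in the positive fraction, and u is relative abundance in the input. I will rank the means and check that they do not track input abundance.

Second, I will list everything undetected in the inputs that recurs in the positive fractions, including Arthrobacter and Kocuria. These stay unscored, because whatever pseudocount I substituted for zero would dictate their rank.

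Third, I will demote any of those found at similar levels in the blanks or negative fractions, since reagent DNA also recurs across animals. A reputation for living in soil or on skin is no reason for demotion.

Fourth, I will culture candidates from both lists, choosing by sequence variant. Where a variant matches several species, I will test each.

Fifth, I will measure staining by flow cytometry at the sorting concentration and across a titration, with unstained cells and, if I use a detection antibody, an antibody-only control. The signal must fall with competing mannan and, because this lectin needs calcium, with 10 mM EGTA. Unblockable staining counts as nonspecific.

I cannot predict which list will yield more, and a negative result will be inconclusive because glycans vary with strain and growth conditions. I will report second-list successes as binders detected only after sorting. Calling them piglet residents would take independent evidence, such as targeted qPCR on the original contents.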